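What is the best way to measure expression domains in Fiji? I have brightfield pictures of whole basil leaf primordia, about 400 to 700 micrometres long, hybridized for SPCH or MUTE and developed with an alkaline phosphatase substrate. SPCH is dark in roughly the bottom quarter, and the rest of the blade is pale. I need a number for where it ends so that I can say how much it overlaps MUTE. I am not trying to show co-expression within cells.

Most people would draw a line from base to tip and set a threshold on the intensity profile. That finds the edge of the dark zone. However, lone SPCH cells higher up may have produced no visible precipitate, and no threshold can recover them. Your domain and your overlap could both come out too small.

Run new primordia with tyramide signal amplification. One DIG probe per sample is fine, since the reason for fluorescence here is to detect those lone cells.

Following hybridization and washes, quench with peroxide and block. Add mouse anti-DIG, wash, add goat anti-mouse peroxidase, wash again and develop with Alexa Fluor 488 tyramide. Titrate until the sense probe shows nothing. Soak for two days in 1% Calcofluor White in ClearSee, and scan the whole blade on a confocal. Then use Fiji to mark epidermal cells containing granular clusters, recording each position as a fraction of primordium length.

The two methods may agree in basil, as the discrepancy is only thinly documented. You will find out by comparing these stacks with your brightfield pictures.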